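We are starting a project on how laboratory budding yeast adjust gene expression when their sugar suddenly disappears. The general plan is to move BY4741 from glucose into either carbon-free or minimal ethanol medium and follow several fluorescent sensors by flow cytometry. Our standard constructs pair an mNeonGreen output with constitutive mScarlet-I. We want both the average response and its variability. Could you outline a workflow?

Make mScarlet-I the output of each sensor, and replace the fluorescent reference with cell size. Following either transfer, even constitutively produced mNeonGreen becomes dimmer and more variable, while mScarlet-I keeps its signal. Your standard ratio can therefore drop and broaden with sensor activity unchanged, corrupting both quantities you want. Using green as the reference would carry the same fault into the denominator.

Some of the cells become strongly acidic, which makes quenching a candidate explanation, but loss of or damage to the protein is also possible. Leaving green out covers either case.

Begin by building the red versions in a background with no other red protein. FRET sensors cannot simply be converted like this, so set those aside.

Next, challenge each rebuilt sensor with a stimulus it is known to detect, because changing the fluorophore can change its response.

Then run a pilot with both proteins expressed from matching constitutive promoters. Transfer three cultures to each test medium, with controls washed identically and kept in ample glucose. Examine single cells before transfer and after 4 and 8 hours. Where green weakens or spreads and red still scales with size, proceed with red. Where red no longer scales either, rely on neither readout. Where green/red holds as one narrow peak at its pre-transfer value, you can retain the ratio. The pilot reveals the distortion without explaining it.

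In the main runs, leave out propidium iodide, since it appears in the same channel as your reporter. Do not take a flat red signal as evidence of continued expression, as protein made earlier can linger.

Finally, normalise to size, which tracks constitutive expression. This is an approach from working practice, and its accuracy has not been set against that of the ratio. Gate singlets, divide each cell's red fluorescence height by its forward-scatter height, and calculate your averages and variability from those values.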